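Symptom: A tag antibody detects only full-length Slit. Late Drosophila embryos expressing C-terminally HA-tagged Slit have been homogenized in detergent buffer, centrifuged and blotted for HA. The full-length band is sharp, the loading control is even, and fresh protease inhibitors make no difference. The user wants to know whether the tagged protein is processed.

This blot cannot tell you, because a lysate can recover full-length Slit without recovering its fragments. Labs disagree for unknown reasons. The C-terminal fragment may be obvious near 80 kDa without collagenase, or scarcely detectable until digestion reveals it near 40 kDa. Establish which applies to your samples before blaming degradation or failed cleavage.

First inspect both positions and probe with an N-terminal antibody. A fragment near 150 kDa indicates cleavage even without its partner.

If both positions are blank, extract the detergent-insoluble pellet in hot SDS. Also dissociate about 75 embryos in 500 µL of M3 medium with about six loose Dounce strokes. Spin at 4,000 × g for five minutes and save the medium. Wash the cells, resuspend in 20 µL of PBS, and add 2 µL of 10 mg/mL type VII collagenase. Incubate for 20 minutes at room temperature beside an enzyme-free sample. Spin again for seven minutes and blot every fraction, including the lysed cells.

A digestion-dependent band is consistent with matrix retention, provided collagenase does not produce it from soluble full-length Slit.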